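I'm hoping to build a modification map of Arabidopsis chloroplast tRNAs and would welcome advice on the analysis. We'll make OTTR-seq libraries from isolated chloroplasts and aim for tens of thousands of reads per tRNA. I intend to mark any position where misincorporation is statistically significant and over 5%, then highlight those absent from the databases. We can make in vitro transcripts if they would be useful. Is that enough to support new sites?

Make the transcripts, and put them through the same preparation. With archaeal tRNA, this protocol gives more misincorporation at G and C than at A and U where no modification is known, often enough to pass both your filters. Chloroplast libraries could do the same. Whether or not the bases themselves produce that excess, a call on an unmodified transcript is false, so the control tells you what you need. Depth won't help, because it makes even a slight, steady excess significant.

Using mature tRNA reads, test each site with a beta model against the 75th percentile of rates for its reference base. Then tally, base by base, the share of well-covered transcript positions with adjusted p below 0.05 and rates above 5%.

Keep your single cutoff if every background is far beneath it. If G or C passes distinctly more often, move that base to 10% as a first attempt, leaving A and U at 5%. List weaker significant sites as candidates, and highlight only the new sites that clear their own base's cutoff.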